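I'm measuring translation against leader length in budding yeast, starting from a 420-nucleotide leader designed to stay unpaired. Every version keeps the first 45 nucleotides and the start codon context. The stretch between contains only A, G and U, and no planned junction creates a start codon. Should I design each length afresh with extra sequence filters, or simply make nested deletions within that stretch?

Nested pieces of an optimised sequence can mislead, because by-products of the design grow in number along with the length. In yeast leaders, the concern is that avoiding pairs can favour short C-rich motifs, which probably repress initiation and make added length look too costly.

For that to happen, the added sequence has to supply cytosines. Both implicated motifs need two side by side, and your variable stretch has none at all. Any copy within the fixed ends is present in every construct, so it cannot accumulate. Your deletions also leave the cap end alone.

Make the nested deletions, with the ordinary check that each stays unpaired. Redesigning to remove C-rich motifs would gain you nothing.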